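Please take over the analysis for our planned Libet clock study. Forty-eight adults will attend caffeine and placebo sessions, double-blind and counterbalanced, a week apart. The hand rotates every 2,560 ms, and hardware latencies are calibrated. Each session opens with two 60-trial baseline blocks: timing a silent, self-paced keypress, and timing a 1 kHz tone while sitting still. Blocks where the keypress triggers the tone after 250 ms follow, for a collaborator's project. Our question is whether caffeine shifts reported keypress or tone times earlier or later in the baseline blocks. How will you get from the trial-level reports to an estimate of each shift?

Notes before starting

Each trial gives me a reported clock position and a true event time, corrected for the calibrated latency. The dial is circular, so a report just before twelve for an event just after it could masquerade as an enormous error. Wrapping reported minus actual time into the range from minus to plus 1,280 ms handles that. Real errors should occupy a small arc of the dial, so ordinary means will serve afterwards.

I wonder about the collaborator's blocks, since learning that a keypress produces a tone can shift the perceived timing of both. Within a session, though, our measurements are finished before any pairing begins. The second visit does follow the first visit's pairings, but such recalibration is unlikely to last a week, and counterbalancing separates a general practice effect from treatment. Caffeine itself will have cleared long before then.

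Across sixty trials, people may tire or settle into a reporting strategy, and caffeine levels will move somewhat. These blocks last minutes, against an elimination half-life of hours. Drift shared by both visits subtracts out, while any protection from fatigue is part of the drug's effect. Personal habits of reading the hand ahead or behind also subtract out. Caffeine might change how the hand itself is perceived, but our question concerns reported times, so that would still be a legitimate shift.

I see no reason to go beyond the usual paired analysis, and I am quite sure of that. I will average the signed errors for each participant, session and event type, using all trials with a recorded event and report, then subtract placebo from caffeine. That gives forty-eight differences for the keypress and forty-eight for the tone. For each set I will report the mean in milliseconds and its 95% confidence interval, using the t distribution with 47 degrees of freedom if everyone completes. Negative values will mean that caffeine moves reports earlier, and positive values that it moves them later.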